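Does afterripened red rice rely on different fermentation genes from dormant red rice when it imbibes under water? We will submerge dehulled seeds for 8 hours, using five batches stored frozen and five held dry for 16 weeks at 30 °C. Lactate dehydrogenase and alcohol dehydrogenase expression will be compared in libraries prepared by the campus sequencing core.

An RNA Integrity Number (RIN) of 6–7 will not automatically disqualify a batch, and we will agree this with the core first. That range, two units under dormant seed, is normal for at least one red rice imbibed after such storage, although germination is complete. Rejecting it could forfeit all five afterripened batches.

If a paired trial extraction reveals this difference, we will test a second starch-tolerant method on both powders and use it throughout if it evens the scores. Failing that, we will sequence all ten batches under one protocol and report that RIN and dormancy status are confounded.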